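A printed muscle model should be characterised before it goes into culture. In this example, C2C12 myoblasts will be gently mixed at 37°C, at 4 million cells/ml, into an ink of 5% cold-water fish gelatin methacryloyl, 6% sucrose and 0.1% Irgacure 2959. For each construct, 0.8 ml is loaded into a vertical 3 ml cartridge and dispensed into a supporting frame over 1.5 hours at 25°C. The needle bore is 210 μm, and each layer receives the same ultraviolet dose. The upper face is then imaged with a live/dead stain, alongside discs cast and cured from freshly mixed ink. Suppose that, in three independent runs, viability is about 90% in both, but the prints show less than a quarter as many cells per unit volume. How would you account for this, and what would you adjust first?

Let's start at the image and work backwards. We have healthy cells, but too few, and we have looked only at the upper face, which came from the last ink dispensed. The cast discs skipped both the needle and the wait in the cartridge.

Could the needle have destroyed the missing cells? Fully fragmented cells might escape the dead stain, but we would need to obliterate over three quarters while leaving the rest 90% viable. At about 9 µl per minute through a 210 µm bore, that is implausible. Ultraviolet damage should likewise leave dead cells trapped where we could see them.

That takes us back to the cartridge. Cold-water fish gelatin gels far below room temperature, so unlike porcine GelMA, this ink stays a thin liquid at 25°C. Sucrose narrows the density difference but doesn't remove it. With a viscosity of a few mPa·s and cells about 0.02–0.03 g/ml denser than the ink, we estimate settling at roughly 2–5 mm per hour. Our 0.8 ml column is only about 11 mm tall, so over 1.5 hours a substantial upper zone clears. That zone leaves last and becomes the very face we image. The discs were cured before this could happen, and percentage viability cannot reveal it.

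So the likeliest explanation is sedimentation, with the missing cells in the earlier layers or lodged on the cartridge shoulder. We should first make the ink hold cells in suspension, for example by adding roughly 0.1–0.2% gellan gum to give it a small yield stress, then rechecking extrusion and viability. Gentle stirring or short prints from freshly mixed loads would also help, whereas adding more cells would leave the gradient. We can confirm the fix by counting cells in early, middle and late extrudate and the cartridge residue, and by imaging a vertical section.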